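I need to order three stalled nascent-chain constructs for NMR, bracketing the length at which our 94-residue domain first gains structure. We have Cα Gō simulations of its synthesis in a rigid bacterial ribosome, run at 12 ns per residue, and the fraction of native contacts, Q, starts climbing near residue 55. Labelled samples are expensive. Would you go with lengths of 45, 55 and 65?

Each point on your curve comes from a chain that had just 12 ns to move outward before the next residue arrived. If that is too brief, the chain can apparently bunch up in the tunnel and gain native contacts. Your stalled samples will have ample time to relax, so all three could miss the real onset. Hold the order while you do the following.

1. Confirm that the contact energy reproduces the domain's measured folding free energy. Overly strong contacts can trap partly folded chains in the tunnel.

2. Calculate a starting interval by multiplying the real time per residue by the ratio of simulated to experimental refolding time.

3. Release some chains and time their escape. An interval far shorter than this is a warning sign, though only an approximate one.

4. Spend most of your effort comparing rates. Run 30 to 50 independent trajectories at your starting interval and at ten times that interval, then overlay mean Q against length with error bars. Include your existing curve. Keep slowing down until a tenfold pair agrees throughout, and adopt the shortest interval that passes. Any later speedup needs the same test.

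5. If the faster curves lie higher, suspect crowding. Support for that explanation is slim and indirect, so count tunnel residues at matched lengths, halt growth at residue 55 to see whether Q falls, and repeat both rates without the ribosome, where the excess should vanish.

6. Make sure that any low Q is not simply a lack of folding time. Strengthen the contacts to create partial structure in the tunnel, then return to the calibrated energy. If it melts quickly, it is unstable there.

Then place your constructs below, at and above the rise in the converged curve. If no rise remains before release, the model gives you no onset to bracket at these lengths.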